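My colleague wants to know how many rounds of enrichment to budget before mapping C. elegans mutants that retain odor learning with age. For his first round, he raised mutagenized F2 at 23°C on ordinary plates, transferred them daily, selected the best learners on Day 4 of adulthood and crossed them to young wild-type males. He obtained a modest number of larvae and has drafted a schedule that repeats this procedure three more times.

The schedule depends on how many selected mothers leave descendants. A rare mutation is lost if its carriers fail to breed, and extra rounds cannot restore it. He was right to add males, since self-sperm are mostly gone by Day 4, but a short FUdR exposure in early adulthood can improve on mating alone. The drug need not sterilize permanently if it is withdrawn.

He should revise each round as follows.

1. Apply 25 µM FUdR 48 hours after preparing eggs.
2. Wash the worms onto seeded, drug-free NGM at 72 hours.
3. Select at 144 hours without azide, and pool the winners with unmutagenized Day 1 males.
4. Repeat with the F2 of that cross, where recessive alleles can be homozygous again.

The benefit has little replication behind it. Before fixing the budget, he should test pulsed and untreated wild type, each with and without males, recording viable offspring per mother and the fraction that breed. Those figures set how many learners to collect. Enrichment can stop when the pool clearly beats age-matched wild type.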